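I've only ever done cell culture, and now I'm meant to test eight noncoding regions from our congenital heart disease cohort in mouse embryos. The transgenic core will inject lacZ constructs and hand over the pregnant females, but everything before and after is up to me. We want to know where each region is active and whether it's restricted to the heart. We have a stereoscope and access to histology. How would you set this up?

I'd screen founder embryos at E11.5, when the heart is chambered and whole embryos still stain through.

- Clone each region, typically 1 to 2 kb, into a minimal promoter lacZ vector. Choose H11 targeting if offered, since it reduces position effects.
- Aim for five targeted or ten random transgenics per region, genotyping yolk sacs.
- Fix in cold 4% paraformaldehyde for 30 minutes, wash with detergent, and stain overnight in standard 1 mg/ml X-gal solution alongside positive and negative controls.
- Photograph all sides and score every tissue, accepting patterns seen in at least three independent embryos (two if targeted).
- Section whole positives to check heart restriction, which applies only to that stage. Include the liver even if it looks negative, since its colour and position beneath the heart may hide stain. Ask histology to avoid xylene, which can dissolve the blue product. Retest negatives at E9.5 or E14.5.

Arrange animal approval and training first, and practise dissecting spare litters, since each founder is irreplaceable.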